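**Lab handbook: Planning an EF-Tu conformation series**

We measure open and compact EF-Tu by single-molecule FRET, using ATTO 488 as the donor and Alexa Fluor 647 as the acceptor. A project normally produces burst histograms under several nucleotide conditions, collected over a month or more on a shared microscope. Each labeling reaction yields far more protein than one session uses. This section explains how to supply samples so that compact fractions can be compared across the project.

Labeling once and freezing aliquots is customary, but thawed EF-Tu can unpredictably show a compact-looking population at E = 0.9–1, even after flash-freezing in 25% glycerol.

1. Label shortly before each session and keep the protein dark on ice, to avoid freezing.
2. Record fresh, equilibrated GDP references, because mostly open protein exposes spurious high FRET.
3. Check every thawed backup with GDP, since one good tube cannot validate another.
4. Relabel if the fraction above 0.9 rises beyond fresh replicate variation, since deleting those bursts loses real molecules.

Unfrozen shelf life is unknown, so repeat the control each session.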